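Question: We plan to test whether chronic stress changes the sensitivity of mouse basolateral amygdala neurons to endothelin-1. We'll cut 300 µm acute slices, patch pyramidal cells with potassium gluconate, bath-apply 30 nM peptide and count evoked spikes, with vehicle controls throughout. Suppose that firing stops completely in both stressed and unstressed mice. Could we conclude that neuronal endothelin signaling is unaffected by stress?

Best answer: Your treatment reaches the whole preparation, at a strength that you haven't shown it can tolerate. When an exposure disables the system supporting a measurement, the signal falls whether or not the intended target has responded.

Muscle researchers meet this when they inject barium chloride to rouse stem cells. Large volumes kill many of those cells and delay division, so the injection's harm looks like naturally slow activation.

Your measurement needs a still, healthy slice, and slices retain contractile vessels. From 1 nM upward, endothelin-1 constricts them, recordings become unstable, probably because the tissue moves, and action potentials disappear. Both groups could therefore look maximally inhibited, hiding any real difference between them. Vehicle won't expose this, since it constricts nothing.

So no, silence at 30 nM would not establish neuronal signaling in either group. Work below the vascular threshold, at about 200 pM, by adding 100 µL of 100 nM stock per 50 mL of bath. Expect a partial fall in firing and recordings that last over half an hour. The limit rests on sparse evidence, so image a nearby large vessel in both groups, using a fresh slice for each dose. Compare the groups at the highest concentration that leaves vessels unchanged and series resistance within 15% of baseline for 30 minutes.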